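A malaria researcher would ordinarily take each fluorescent DNA spot for a nucleus. In parasites arrested before forming daughter cells, however, spots can outnumber the nuclei seen with another stain, possibly because several chromosome sets share an envelope. Counting spots may thus conceal a failed final division.

A chemist heating broth to make berberine can be similarly misled. The starting compound is mostly gone long before product stops accumulating, probably because intermediates react slowly. Both workers observe one stage and give themselves credit for a later one.

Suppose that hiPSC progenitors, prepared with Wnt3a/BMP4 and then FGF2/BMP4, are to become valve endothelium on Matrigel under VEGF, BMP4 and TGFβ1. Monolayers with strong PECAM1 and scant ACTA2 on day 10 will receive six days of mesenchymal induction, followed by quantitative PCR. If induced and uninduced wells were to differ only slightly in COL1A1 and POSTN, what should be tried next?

The entry stain occupies the position of the DNA spots or the vanished compound, and the outcome taken on credit is a control that stays endothelial. These cultures can lose that identity spontaneously by day 16, probably because two of the specification factors, BMP4 and TGFβ1, also promote the transition. A small difference could therefore mean that both groups converted, yet be read as weak induction. Unlike the chemical reaction, this would not be cured by more time.

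First stain uninduced cells at intervals from day 10 to day 16, because laboratories disagree about when drift begins. If endothelial markers fade, rederive the cells. Replate day-4 progenitors at 100,000 cells/cm² in E6 with 100 ng/mL VEGF and no other growth factor, adding 10 µM Y27632 for the first day. From day 10, maintain that VEGF dose in controls, and replace it in induced wells with 100 ng/mL FGF2 and 50 ng/mL TGFβ1. Confirm that day-16 controls retain PECAM1 and nuclear NFATC1 before interpreting fold changes.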